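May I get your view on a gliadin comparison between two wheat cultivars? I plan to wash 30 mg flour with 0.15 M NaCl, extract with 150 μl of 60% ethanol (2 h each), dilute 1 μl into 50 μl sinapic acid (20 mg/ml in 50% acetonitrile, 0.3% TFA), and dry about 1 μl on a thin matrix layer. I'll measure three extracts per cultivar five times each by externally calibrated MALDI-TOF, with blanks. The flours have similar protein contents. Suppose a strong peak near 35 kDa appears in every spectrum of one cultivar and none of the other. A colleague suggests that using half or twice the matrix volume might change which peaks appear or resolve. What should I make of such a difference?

My first thought is that 35 kDa sits comfortably among the α- and γ-gliadins, which vary between cultivars. A salt wash followed by 60% ethanol enriches for these proteins, and sinapic acid suits their size.

I then wonder about the matrix volume. If the extract holds roughly 5–10 mg/ml protein, the dilution gives about 3–6 µM, against roughly 90 mM matrix. That is a molar excess of tens of thousands, and halving or doubling it leaves ample matrix. It could alter weak peaks or barely resolved shoulders, but removing a strong peak from every spectrum would take a far larger effect. With similar protein contents, both cultivars also start at about the same ratio.

Could one extract suppress the signal, perhaps through residual salt? Both get the same wash and fiftyfold dilution, and salt would degrade neighbouring peaks too. If those look comparable, I would dismiss this. Calibration drift would likewise shift the whole pattern, without deleting one member.

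I would read the result as a real difference in the cultivars' extractable gliadin profiles, most likely an allelic variant or a large difference in one component's abundance. I would report it as a peak near 35 kDa detected in one cultivar and undetected in the other, since mass alone cannot identify the protein or prove that its gene is absent. Your protocol supports that conclusion as it stands, and changing the matrix volume is unlikely to alter it.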